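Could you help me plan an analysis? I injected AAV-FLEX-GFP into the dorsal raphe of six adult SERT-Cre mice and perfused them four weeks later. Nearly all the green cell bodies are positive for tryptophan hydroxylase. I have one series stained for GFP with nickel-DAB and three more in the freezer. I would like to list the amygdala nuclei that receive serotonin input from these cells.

Before a nucleus goes on your list, show that the GFP axons inside it are serotonergic. Even FLEX vectors can express without Cre, and a few stray neurons projecting to one place could create a false target despite a convincing injection site.

1. Use the DAB series to find tortuous, varicose fibers, which suggest terminal fields.
2. Stain an adjacent series with chicken anti-GFP (1:1,000), goat anti-serotonin transporter (SERT, 1:5,000) and rabbit anti-serotonin (1:5,000) for 48 hours at 4°C. Follow with spectrally distinct donkey secondaries (1:200) for two hours at room temperature.
3. Collect confocal stacks in every candidate nucleus at 63×/1.4 and one Airy unit.
4. Accept an axon only if SERT or serotonin follows it through successive planes, since a single overlap may be a crossing.
5. List only confirmed fields, and report GFP-only fibers as unconfirmed.

Allow for roughly 1–10% of labeled ascending axons being non-serotonergic. That range is poorly established for FLEX, so calculate your own specificity as colabeled GFP length divided by total GFP length, per nucleus and mouse.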